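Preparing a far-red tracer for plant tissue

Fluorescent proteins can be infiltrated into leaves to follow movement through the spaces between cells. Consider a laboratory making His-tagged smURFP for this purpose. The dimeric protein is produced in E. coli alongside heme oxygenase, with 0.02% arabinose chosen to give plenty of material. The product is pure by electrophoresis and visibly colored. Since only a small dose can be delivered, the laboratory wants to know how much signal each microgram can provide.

Signal per microgram depends on occupancy, the fraction of chains bearing biliverdin. Color cannot reveal this fraction, because a concentrated solution looks impressive even when most chains are empty. A quoted ratio of one chromophore per dimer is equally unreliable, since a dimer can hold zero, one or two.

The main control on occupancy is induction strength. As a rough guide, strongly induced smURFP is about one-fifth loaded, while tenfold weaker induction can bring it above four-fifths. The likely explanation is that rapid protein synthesis overwhelms biliverdin production. Including the oxygenase and prolonging growth do not guarantee that the deficit is made up.

The procedure has four stages.

1. **Vary the induction.** Grow parallel cultures at 0.02% and 0.002% arabinose for 72 hours at 37 °C, and purify them separately.
2. **Determine occupancy.** Analyze the intact proteins by denaturing LC-MS. Combine all scans in which either the apoprotein or the holoprotein elutes, and deconvolute. The holoprotein is about 583 Da heavier. Taking ionization as similar, f = holo/(apo + holo). The mean per dimer is 2f, so any f above 0.5 implies doubly loaded dimers. Weigh f alongside yield when selecting a condition.
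3. **Fill the remaining sites.** Mix weakly induced protein at 40 µM with 400 µM biliverdin in PBS plus 10% fetal bovine serum. Shake for 24 hours at 37 °C, then recover the protein on nickel resin, leaving serum and unbound pigment behind.
4. **Verify the product.** A new mass spectrum should show very little apoprotein, and chromophore absorbance relative to total protein should increase.

The guide figures have a narrow basis, and each new protein, strain or promoter requires its own titration. Saturation is established only for starting material that is already well loaded. Variants unable to attach biliverdin may not respond, and pigment held noncovalently escapes this measurement because it is released on denaturation.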